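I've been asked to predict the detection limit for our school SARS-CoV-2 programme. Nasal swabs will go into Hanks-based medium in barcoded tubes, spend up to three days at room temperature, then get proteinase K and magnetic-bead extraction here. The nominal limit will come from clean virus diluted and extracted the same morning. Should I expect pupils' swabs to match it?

What bothers me is that the real specimens are mixtures left for days with nothing to halt them. Whatever can react has time to, leaving less of the starting material. I remember that the protein partners SpyCatcher and SpyTag can apparently go on bonding in stored gel samples even after boiling, possibly through refolding.

My tubes won't even have been boiled. Nasal RNases will probably be working on the RNA throughout, and clean virus won't reveal that. I expect a worse limit than the nominal one, though I can't say by how much.

So I'll put the proteinase K in before distribution, at 0.4 mg/mL in 1 mL of nuclease-free water, and drop the Hanks. I'd have guessed it would go off, but it lasts beyond two weeks at room temperature. It should cover three days' transit and let us heat tubes sealed, 30 minutes each at 37°C and 75°C, with inactivation still to validate. The evidence is slim, so I'll spike near-limit virus into fresh and aged tubes, with and without nasal fluid, and compare days zero, one and three.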